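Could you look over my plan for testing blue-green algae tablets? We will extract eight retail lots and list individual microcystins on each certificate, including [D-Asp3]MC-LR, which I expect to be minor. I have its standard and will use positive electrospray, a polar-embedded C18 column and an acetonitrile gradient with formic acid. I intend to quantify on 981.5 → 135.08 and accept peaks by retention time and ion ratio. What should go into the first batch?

Put real tablet extracts next to the standard, and collect more fragments. Isomers lacking a methyl on the Adda backbone, called dmAdda variants, overlap your analyte on that column and share its transition. Any in the tablets would inflate your result, and your ratio might pass, depending on its ions. Evidence for them in supplements is limited, so let each lot answer for itself.

Confirm the analyte with 539.3, 375.2 and 599.4. Then overlay 553.3, 361.2 and 585.3 from the same precursor. If those three climb together under the peak, beyond anything in the standard, the lot contains the variants.

For a separate figure, start by trying 539.3 with 375.2 as qualifier. Their quantitative performance isn't established and they are weak at low levels, so validate them and their quantitation limits. Use a standard to show that [Dha7]MC-LR, another source of 539.3, elutes separately.

Certify lots without the variant fragments as planned, provided sensitivity is adequate. For the others, write "summed isomers" until that validation is complete.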